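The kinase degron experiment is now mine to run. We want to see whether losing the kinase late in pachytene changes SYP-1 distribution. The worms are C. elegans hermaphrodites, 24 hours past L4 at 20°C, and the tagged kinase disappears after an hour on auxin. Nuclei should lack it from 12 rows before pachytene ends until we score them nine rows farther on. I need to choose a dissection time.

This whole path lies in late pachytene, where nuclei have slowed to about 0.57 rows per hour, from 1.2 early and 0.79 in mid-pachytene. The customary row per hour would allow nine hours, enough for only five rows. I need distance divided by the local rate: 9/0.57 is about 16 hours, or 17 with depletion. That rate is approximate, was obtained without auxin, and is extrapolated for the final rows. I'll check it by photoconverting Dendra2-H2B at row 12 and measuring the band's displacement after 10 hours on auxin.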